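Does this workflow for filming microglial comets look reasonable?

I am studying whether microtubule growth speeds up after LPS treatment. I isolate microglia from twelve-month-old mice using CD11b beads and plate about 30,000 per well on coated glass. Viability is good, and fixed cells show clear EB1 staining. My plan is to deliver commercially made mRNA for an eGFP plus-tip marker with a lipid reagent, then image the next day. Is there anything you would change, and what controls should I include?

Your workflow is reasonable, and I would keep it.

The time to question mRNA is when someone has shake-off microglia from newborn mice in serum and has dismissed ordinary AAV as too slow or ineffective. Those cells can express a single-stranded AAV-DJ CBh vector evenly within two days at an MOI of 5 × 10^4, without an evident rise in inflammatory markers. Reports from other labs conflict, so even that calls for a trial well. Your donors are twelve months old. The permissiveness of neonatal cultures is not established for adult cells, which leaves mRNA a sensible first choice.

1. Buy capped, polyadenylated, nucleoside-modified mRNA purified to remove double-stranded contaminants. Microglia sense foreign RNA, so quality matters more than anything else here.

2. Let the cells attach and recover, keeping that interval constant between preparations.

3. Form complexes according to the reagent's instructions. Test the suggested amount for your well size and two lower amounts, alongside lipid-only and untreated wells.

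4. Look after about six hours and again the next morning. Score survival and the fraction of green cells. Choose the least mRNA that produces separate comets, and avoid conditions that coat entire microtubules.

5. Run qPCR for Il1b, Nos2 and Ptgs2, plus an interferon-responsive gene such as Ifit1. Include LPS to show that the assay detects activation. If transfection raises the baseline, reduce the amount or change the reagent.

6. Record five-minute movies at 37 °C with gentle illumination, taking a frame every second or two, before and after stimulation.

7. Film vehicle-treated wells at matching times, because reporter levels from mRNA change over the day. Calculate speed as distance traveled divided by elapsed time for each track, summarize by cell, and treat independent isolations as your replicates.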